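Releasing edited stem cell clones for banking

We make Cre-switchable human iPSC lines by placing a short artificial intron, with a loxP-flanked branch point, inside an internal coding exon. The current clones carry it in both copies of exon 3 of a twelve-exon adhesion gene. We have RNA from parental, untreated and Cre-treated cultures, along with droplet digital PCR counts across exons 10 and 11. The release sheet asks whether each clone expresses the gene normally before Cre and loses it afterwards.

Add a droplet assay for the junction between exon 4 and the part of exon 3 that follows the cassette, here called B. The cassette's donor survives Cre and can join exon 4 directly. An affected clone loses B from some transcripts before treatment and essentially all afterwards, yet those transcripts still give positive droplets at exons 10 and 11.

1. Check that B's length is not a multiple of three and that joining the exon's first part to exon 4 creates an early stop. Otherwise, move the insertion, because skipping could bypass the cassette's stops and leave working protein. Unchanged splice prediction scores do not clear a site.
2. Run RT-PCR on all three cultures from exon 2 to several downstream exons, since one pair can miss a minor isoform. Skipping gives the wild-type length minus B. Retention adds your cassette's length, which for SCON is 189 bases before Cre and 55 afterwards. Both can occur together, and a primer inside B cannot reveal skipping.
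3. Sequence faint bands as well as strong ones, because a correct full-length product proves only that some normal message exists. Extra bands shared with parental cells are probably native isoforms.
4. Look for rare retention with a cassette primer, including a synthetic positive template and reactions without reverse transcriptase. A product linking the cassette only to B may come from excised RNA.
5. Measure both junctions. For each, divide the copy concentration by that of a reference transcript and express the ratio as a percentage of the parental ratio. On a qPCR instrument, use 100 × 2^(−ΔΔCt). A lower B junction value supports skipping and, before Cre, suggests partial impairment.
6. Confirm protein loss where possible. Distant counts after Cre are compatible with a null if B is absent and the frame is shifted.
7. Supply parental and untreated cells as phenotyping controls, since they may differ.

Artificial introns have behaved inconsistently in human cells, and the frequency of skipping is unknown, so test each new allele.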